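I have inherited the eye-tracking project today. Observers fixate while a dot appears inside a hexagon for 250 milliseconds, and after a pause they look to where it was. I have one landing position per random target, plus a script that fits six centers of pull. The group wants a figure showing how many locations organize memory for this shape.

A quarter-second exposure is short enough to simplify the map, so my count will apply only to that timing. The script's six is merely assumed, even if I put one at each vertex, and could hide further regions. I need the full density. I will feed each calibrated landing position to a new observer, running about 500 randomly started chains for around 20 steps, until stable. Then I will smooth at about 0.025 of image size, vary that width, and look for persistent graded regions near edges and vertices. Eye movement biases could accumulate too, so I will check visible-target trials.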